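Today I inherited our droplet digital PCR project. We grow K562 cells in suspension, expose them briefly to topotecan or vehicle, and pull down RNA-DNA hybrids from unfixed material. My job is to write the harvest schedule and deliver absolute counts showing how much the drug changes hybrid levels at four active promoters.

Droplets cannot count hybrids lost upstream. Adding SDS straight after topotecan would turn trapped topoisomerase I into permanent nicks, probably releasing nearby hybrids and hiding the increase. Vehicle cells would largely escape this.

I will let the enzyme reseal first. Every sample gets pelleted, washed in PBS and resuspended in warm drug-free medium, reaching SDS/proteinase K after 15 drug-free minutes in total. That timing is only a starting point, so I will also lyse a drug and vehicle pair immediately and check whether waiting gives the larger gain.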